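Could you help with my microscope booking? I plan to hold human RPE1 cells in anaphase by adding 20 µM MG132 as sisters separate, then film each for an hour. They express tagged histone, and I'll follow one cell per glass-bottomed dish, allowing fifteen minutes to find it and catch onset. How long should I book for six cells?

Your booking assumes that a drug will act within a brief interval. Such assumptions fail when the timing comes from a quick system and is applied to a sluggish one, which then appears unresponsive. That happens in Drosophila S2 cells, where MG132 needs about 30–60 minutes' lead, probably owing to slow uptake. Dosed at onset, they leave mitosis before it works.

But you have RPE1 cells, in which this very dose works at onset, so your schedule holds. Six dishes at 75 minutes each come to seven and a half hours, plus any repeats. Keep the drug ready, watch each metaphase cell closely, and add it to 20 µM as the sisters part. Be prompt, since one or two minutes afterwards is too late, then leave it in and film your hour.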